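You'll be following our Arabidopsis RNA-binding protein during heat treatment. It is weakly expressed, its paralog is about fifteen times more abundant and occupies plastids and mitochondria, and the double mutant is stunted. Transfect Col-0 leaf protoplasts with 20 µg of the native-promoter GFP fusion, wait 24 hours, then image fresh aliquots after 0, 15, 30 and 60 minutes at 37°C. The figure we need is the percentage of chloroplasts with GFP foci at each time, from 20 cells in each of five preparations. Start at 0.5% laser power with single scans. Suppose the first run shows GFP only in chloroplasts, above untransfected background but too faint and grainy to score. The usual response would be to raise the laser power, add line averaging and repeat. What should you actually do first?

A faint, grainy image from single scans at 0.5% power most simply indicates too few photons, as expected for a weakly expressed protein. The question is whether collecting more would mislead.

The excitation light also drives photosynthesis and can bleach GFP or generate reactive oxygen, which might itself affect foci. However, each time point uses a fresh aliquot, so exposure does not accumulate through the series, and the zero-minute cells receive the same dose. Averaging can blur moving foci and gives heated cells longer to cool, but a few repeats of each line add little time.

The abundant paralog might compete for RNA, but it is untagged and contributes no fluorescence. Its presence in mitochondria does not require the fusion to be there, and an undetected mitochondrial pool would not alter a chloroplast score. The stunted double mutant suggests overlapping function without indicating any fault in the fusion. Moving to a mutant background would change the physiology, while a stronger promoter could create foci simply by raising concentration. Neither is justified by a dim image.

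Chloroplast autofluorescence deserves more attention because it lies exactly where the signal is. Exceeding the untransfected background argues for real GFP. However, transfection, presumably with PEG, also stresses protoplasts, and both that stress and heating can increase green autofluorescence. Untreated cells may therefore slightly understate the background. This warrants a matched control in the next run, but gives no reason to delay it.

The usual response is, with fairly high confidence, the right one. The first step is to raise the laser power modestly and add line averaging, for example to 2% with four averages, stopping once the signal is scorable without saturation or obvious bleaching. The repeat should include mock-transfected protoplasts taken through the same heat treatment, and the chosen settings should then serve for all five preparations.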